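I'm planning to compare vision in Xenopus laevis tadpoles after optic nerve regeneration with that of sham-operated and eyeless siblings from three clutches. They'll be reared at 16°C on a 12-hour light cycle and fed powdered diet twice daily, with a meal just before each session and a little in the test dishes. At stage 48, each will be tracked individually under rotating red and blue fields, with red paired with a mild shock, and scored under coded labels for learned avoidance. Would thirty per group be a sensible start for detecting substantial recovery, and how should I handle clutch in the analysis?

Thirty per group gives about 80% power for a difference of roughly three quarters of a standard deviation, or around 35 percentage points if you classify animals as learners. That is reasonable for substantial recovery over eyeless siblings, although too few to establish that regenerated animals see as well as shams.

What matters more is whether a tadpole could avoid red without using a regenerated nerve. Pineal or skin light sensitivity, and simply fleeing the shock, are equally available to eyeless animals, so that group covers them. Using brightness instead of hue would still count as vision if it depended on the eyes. Could feeding interfere with what this particular task asks of the animal? It might if food were the reward, but here the motivation is shock, so the tadpoles have no need to be hungry. Food is also unlikely to mark the safe area, because the fields rotate, and all three groups receive the same meals. I see no reason to change that schedule. I am assuming that your surgery leaves no intact optic nerve, since one connected eye could solve the task without any regeneration.

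Go ahead with thirty per group, taking about ten from each clutch for each treatment. Three clutches are too few to estimate a variance between families reliably, so enter clutch as a fixed blocking factor and use one avoidance score per tadpole. Make regenerated versus eyeless the primary contrast, read sham versus eyeless as confirmation that the assay worked, and report the remaining gap to shams with its confidence interval.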